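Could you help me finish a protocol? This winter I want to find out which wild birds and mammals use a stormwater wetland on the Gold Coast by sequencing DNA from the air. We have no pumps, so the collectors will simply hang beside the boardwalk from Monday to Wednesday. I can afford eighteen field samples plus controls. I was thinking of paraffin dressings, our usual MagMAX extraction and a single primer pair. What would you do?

Change the kit and the collector together. MagMAX can leave you without a single identified wild species, whether the gauze is coated or plain. Dry cotton with DNeasy Blood & Tissue yields around twice the taxa that smaller, differently mounted paraffin gauze manages even with its best kit, Zymo Quick-DNA. Putting cotton through Zymo gives up nearly all of that gain. The coating might hinder extraction or PCR, but cotton's area and mount could also explain the gap.

Use all eighteen samples, as species are still accumulating at twelve. Fix sterile 7.5 × 7.5 cm cotton squares to steel rings for your two days, then extract each one whole. One hour of lysis and two 50 µL elutions, with five minutes' incubation before the first spin, are serviceable settings.

Budget for both Mamm02, with a human blocker, and V12S-U, since dropping either costs about a third of the combined taxa. Run them separately for 40 cycles and pool triplicates. You will still miss some animals, but cotton and Blood & Tissue are what I would buy.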